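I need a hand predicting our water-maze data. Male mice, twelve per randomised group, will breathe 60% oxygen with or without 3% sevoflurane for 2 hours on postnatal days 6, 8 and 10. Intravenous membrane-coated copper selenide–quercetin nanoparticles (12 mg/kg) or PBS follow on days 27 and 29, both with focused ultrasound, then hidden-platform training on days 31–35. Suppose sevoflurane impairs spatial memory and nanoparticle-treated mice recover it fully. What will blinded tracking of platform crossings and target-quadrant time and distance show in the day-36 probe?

I start from what the probe measures. With the platform removed, a mouse that remembers its position concentrates its search there, raising crossings, target-quadrant time and target-quadrant distance together. A mouse with poor memory spreads its search, drifting towards the chance share of 25%.

Could the nanoparticles change swimming enough to imitate recovery? A faster mouse covers more distance and crosses any location more often. However, speed alone would have to roughly double to double the crossings, and it would not by itself raise the proportion of time or path in the correct quadrant. The probe comes seven days after the last dose, so a motor effect that large seems unlikely. The same tracks will supply speed and total path length to confirm this.

I also wonder whether oxygen, ultrasound or injection could shift performance. All groups breathe 60% oxygen, and the PBS mice also receive injections and ultrasound, so these would need to act very differently between groups to change the ordering. Nothing here suggests that they would.

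Given your supposition, I expect sevoflurane-plus-PBS mice to make fewer platform crossings, spend less time in the target quadrant and swim less distance within it than oxygen-only controls. Exposed mice given nanoparticles should score higher on all three, at about control levels. As a rough illustration, controls and treated mice might make three to five crossings in a 60-second probe and put 35–45% of their time and path in the target quadrant, against one or two crossings and 25–30% for impaired mice. Total distance and speed should be similar across groups, and crossings will probably be the noisiest measure because the counts are small.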